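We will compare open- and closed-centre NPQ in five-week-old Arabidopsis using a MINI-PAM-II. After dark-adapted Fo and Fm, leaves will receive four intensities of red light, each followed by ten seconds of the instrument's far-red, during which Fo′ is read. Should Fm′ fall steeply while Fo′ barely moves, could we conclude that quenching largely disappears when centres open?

Review: The claim rests on a small gap between readings made with the apparatus in different states. Whatever is switched on to prepare a sample may also shift the measurement, and a slight shift can fill much of a slight gap.

On this model, the built-in far-red can raise the measuring-light intensity. That lifts Fo′ but leaves Fo alone, so a leaf with substantial open-centre NPQ could appear to have little.

Before drawing that conclusion, toggle far-red on an inert fluorescent standard at your settings, and divide all far-red readings by the on/off ratio. Subtract the photosystem I contribution throughout. Then pulse every 30 seconds through five minutes of recovery, with centres reopened, and regress Fm/F′ − 1 on Fm/Fm′ − 1 for each leaf. The slope estimates the open-to-closed NPQ ratio from nearly simultaneous readings. Claim weak open-centre quenching only if both estimates are low.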